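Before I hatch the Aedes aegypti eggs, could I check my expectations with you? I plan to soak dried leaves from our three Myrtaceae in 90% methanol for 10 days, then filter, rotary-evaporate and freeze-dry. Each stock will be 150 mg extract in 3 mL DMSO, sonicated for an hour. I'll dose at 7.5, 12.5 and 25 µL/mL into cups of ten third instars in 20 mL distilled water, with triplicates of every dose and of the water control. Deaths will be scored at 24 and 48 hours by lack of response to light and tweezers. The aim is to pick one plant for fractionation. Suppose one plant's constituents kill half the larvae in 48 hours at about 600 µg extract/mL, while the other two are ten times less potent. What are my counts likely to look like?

With a 50 mg/mL stock, a larva enters water containing about 375, 625 or 1,250 µg/mL extract, along with 0.75%, 1.25% or 2.5% DMSO. Over two days it absorbs dissolved compounds and swallows fine precipitate. It breathes at the surface and can ordinarily survive this long unfed, so an unpoisoned larva should still respond to tweezers.

The main question is whether DMSO itself kills, since the water control would not reveal that. Third instars generally tolerate around 1% well. The top dose exceeds the customary level and could add a few deaths by 48 hours, but to obscure a tenfold potency difference the solvent would have to kill heavily at the lower doses too, which is unlikely. All three plants also carry the same solvent load at each dose. Matched DMSO cups would be needed to attribute top-dose deaths precisely, but are unlikely to change the choice.

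Assuming an ordinary dose-response slope, the active plant should kill roughly 2–4, 5 and 7–9 larvae per cup at 48 hours, with fewer at 24 hours. The other two, with half-lethal concentrations near 6,000 µg/mL, should give mostly 0–1 deaths, perhaps 2 at the top dose, and water controls should be near zero. The plant to fractionate should stand out clearly.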